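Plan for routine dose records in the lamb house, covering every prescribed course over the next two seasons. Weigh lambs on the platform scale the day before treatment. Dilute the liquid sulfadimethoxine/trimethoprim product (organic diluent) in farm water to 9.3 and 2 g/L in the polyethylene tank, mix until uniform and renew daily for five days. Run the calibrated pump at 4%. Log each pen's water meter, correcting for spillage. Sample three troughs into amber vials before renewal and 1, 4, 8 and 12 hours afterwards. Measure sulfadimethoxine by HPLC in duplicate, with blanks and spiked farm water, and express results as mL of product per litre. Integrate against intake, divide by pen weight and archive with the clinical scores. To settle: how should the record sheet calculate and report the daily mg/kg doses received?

The arithmetic is concentration multiplied by water drunk, summed over the day and divided by pen weight. At 4%, your stock should give about 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim. Pump calibration, spillage correction and recent weights cover the main delivery terms, while amber vials and spiked water address light damage and assay recovery. The pre-renewal sample closes the overnight interval.

The weak step is converting sulfadimethoxine into mL of product, which assumes that both drugs reach the trough in their original ratio. The organic diluent keeps trimethoprim dissolved in the bottle, but dilution removes much of that help. Its solubility in water is roughly 0.4 g/L, about a fifth of your tank concentration. Acidity would raise that limit, but dissolved sulfadimethoxine at this strength needs alkaline conditions, where trimethoprim is mostly uncharged and poorly soluble.

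Trimethoprim could therefore crystallise and settle after the mixture looks uniform. Although 80 mg/L would dissolve at the trough, material left in the tank never gets there, and sediment drawn into the pump could arrive in bursts. Sulfadimethoxine could meanwhile read exactly on target, leaving two seasons of clinical scores linked to trimethoprim doses that may be overstated several-fold. I think this risk is substantial, although its size depends on the formulation and your water.

I would make two changes. First, measure trimethoprim as well as sulfadimethoxine in the trough samples. Second, replace mL of product with a separate record for each drug. For each interval, multiply that drug's mean measured concentration in mg/L by the spillage-corrected litres drunk, sum over 24 hours, and divide by the total kilograms of lambs in the pen. Report each result as an estimated pen-average dose in mg/kg/day. Wherever trimethoprim was not assayed, the sheet should say that its dose was not determined, since the label ratio cannot safely supply it.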